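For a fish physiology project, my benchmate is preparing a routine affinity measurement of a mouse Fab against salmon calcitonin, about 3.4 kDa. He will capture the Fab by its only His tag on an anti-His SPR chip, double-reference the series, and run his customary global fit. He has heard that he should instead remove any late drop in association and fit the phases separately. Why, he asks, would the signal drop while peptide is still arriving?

The cause is unsettled. The behavior itself is established for human Fabs captured this way: some pairs turn downward at high antigen concentrations, most markedly with small peptides. He should assume his mouse Fab is susceptible too.

One explanation is that peptide binding releases a little Fab. SPR senses mass, and each departing Fab would cancel about fifteen bound calcitonin molecules. The other is that peptide slowly builds up on the reference, so too much is subtracted, an error that trimming would hide. Peptide-free blanks correct neither.

For a troublesome series, he can compare the raw top-concentration traces with a Fab-loaded buffer blank. Accumulation on the reference calls for a better reference or buffer. An active trace falling faster than the blank makes Fab loss likely, and important values then need confirming with a more stable attachment.

The weak point of his routine is the global 1:1 fit, which cannot follow a falling association. He should crop each curve before any drop, fit y = Beq × (1 − exp(−kobs × t)) with plateau Beq, and obtain kon from the slope of kobs versus concentration. He should then fit dissociation separately for koff, adding an offset only for an artifact-shifted baseline, and report KD = koff/kon.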